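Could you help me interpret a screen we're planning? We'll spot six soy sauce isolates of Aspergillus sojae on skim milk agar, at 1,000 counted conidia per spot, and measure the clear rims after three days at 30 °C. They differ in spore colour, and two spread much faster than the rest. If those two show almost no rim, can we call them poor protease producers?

Unequal inoculum would be the usual objection, but counting the conidia takes care of that. What bothers me is that you'll measure outward from an edge that moves. When a source advances over its own signal, you see only the distance by which the signal keeps ahead, and that can be zero even when output is high.

Your mycelium may cover the milk as fast as its protease clears it. The two quick isolates would suffer most, so you could discard good producers for growing well.

This happens in the close relative A. oryzae, and reading earlier may not help because little enzyme has accumulated. The remedy there is three days at 30 °C followed by seven at 4 °C, which halts the colony while secreted protease slowly digests its way beyond the edge. For your isolates it remains a suspicion, so run a pilot. Mark the colony edges on day three, bag the plates against drying, and photograph them through a week of refrigeration. Colonies should stay at their marks, a known producer should clear beyond its edge, and uninoculated agar should remain opaque. If so, put all six through that schedule and compare colony and clearing diameters on day ten.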